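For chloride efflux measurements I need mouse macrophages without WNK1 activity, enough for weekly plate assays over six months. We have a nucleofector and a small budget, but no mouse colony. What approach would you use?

I would inhibit WNK1 acutely in an immortalized bone marrow macrophage line, or RAW 264.7 if you can't borrow one. A knockout can be hard to recover, probably because WNK1 loss promotes NLRP3-driven pyroptosis, whereas a few milligrams of WNK463 will cover six months.

- Freeze 15 to 20 early vials and thaw a fresh one every six weeks.
- Seed about 40,000 cells per well in 96-well plates the day before.
- Titrate WNK463 from 0.1 to 10 µM for 30 to 60 minutes against matched DMSO. Use the lowest dose that suppresses phospho-SPAK/OSR1, and keep it in all assay buffers.
- Measure starting chloride, because pretreatment can deplete it and make efflux look smaller. Adding the drug during the read avoids this.

WNK463 inhibits all four WNKs, so confirm key results by nucleofecting Cas9 protein with two or three Wnk1 guides. Assay and blot the pool after four to six days, before unedited cells take over. siRNA is a cheaper alternative if partial depletion will do.

If every assay must be specific to WNK1, borrow an immortalized line lacking NLRP3, ASC or caspase-1, where nulls can survive and chloride efflux should be preserved. Nucleofect it, screen 30 to 40 clones and compare nulls with control clones from that parent. If you also need the inflammasome, a homozygous dTAG knock-in gives you depletion on demand, but takes around three months to build.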